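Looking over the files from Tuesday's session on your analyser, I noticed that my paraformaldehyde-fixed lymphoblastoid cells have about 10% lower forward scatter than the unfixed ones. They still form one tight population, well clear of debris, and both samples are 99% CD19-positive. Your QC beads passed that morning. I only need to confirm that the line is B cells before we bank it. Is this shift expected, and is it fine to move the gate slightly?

Yes, that shift is expected, and it is fine to move the gate. Paraformaldehyde slightly changes cell size and refractive index, so a 10% drop in forward scatter is unremarkable. With passing QC beads and one tight population clear of debris, nothing suggests a problem with the cells or the analyser.

Adjust the scatter gate to enclose the fixed population, keep your CD19 threshold based on a negative control treated the same way, and note the change in your record. Both samples being 99% CD19-positive confirms that the line is B cells, so there is no need to repeat the run. Go ahead and bank it.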